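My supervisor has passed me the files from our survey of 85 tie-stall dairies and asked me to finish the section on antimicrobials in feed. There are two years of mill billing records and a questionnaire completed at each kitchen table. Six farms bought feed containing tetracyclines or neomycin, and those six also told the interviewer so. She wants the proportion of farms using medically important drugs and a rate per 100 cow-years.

Six of 85 is tempting, but what would I see if a farmer had bought a bag of premix from the vet during a week of calf scours? The mill would have billed nothing, and the farmer might never think of it as medicated feed. My two sources would match and both be wrong.

So I need prescriptions and sales ledgers from every practice attending these farms, especially the 79 apparent nonusers. I must request handwritten scripts and earlier ones still in force. I will also phone back about outbreak treatments stirred into milk or grain.

I will trace each prescription to a delivery or clinic sale before calling it unfilled, and check deliveries for missing prescriptions. Any purchase or reported use puts a farm in the count, while unfilled scripts get their own list. Kilograms of feed × mg/kg ÷ 1000 gives grams, which I will prorate to our two years and express per 100 cow-years.

We might be missing around half the users, though that figure is too weakly supported to adjust by. For now my draft says "at least six," and explains that veterinary sales are unchecked.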